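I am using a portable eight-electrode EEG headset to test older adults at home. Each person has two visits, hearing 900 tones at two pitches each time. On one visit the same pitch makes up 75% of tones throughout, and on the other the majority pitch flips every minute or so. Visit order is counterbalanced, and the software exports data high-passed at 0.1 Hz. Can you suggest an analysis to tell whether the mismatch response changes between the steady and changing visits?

Build your averages from tones with a minimum history of two identical sounds, and fix this choice in advance. At either visit, any pitch change meeting that minimum is a deviant. The third sound of each run supplies the standard.

The expected deviant count per visit is about 900 × (0.75ᵏ × 0.25 + 0.25ᵏ × 0.75), where k is the minimum run. That gives about 170 for two, but only 55 for the traditional five. Verify this against your playlists and again after cleaning.

Tripling the count removes roughly 40% of the trial-sampling error, though day-to-day variation remains. You need that gain because your contrast is small, combines noise from four averages, and contains residual drift. A convincing mismatch at each visit would not show that you could detect a change.

Compute deviant minus standard at central electrodes near 200 ms, and compare visits within participants. Check it again with run lengths matched. The supporting evidence is confined to young men in one task, so also report the five-tone estimate and compare interval widths.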